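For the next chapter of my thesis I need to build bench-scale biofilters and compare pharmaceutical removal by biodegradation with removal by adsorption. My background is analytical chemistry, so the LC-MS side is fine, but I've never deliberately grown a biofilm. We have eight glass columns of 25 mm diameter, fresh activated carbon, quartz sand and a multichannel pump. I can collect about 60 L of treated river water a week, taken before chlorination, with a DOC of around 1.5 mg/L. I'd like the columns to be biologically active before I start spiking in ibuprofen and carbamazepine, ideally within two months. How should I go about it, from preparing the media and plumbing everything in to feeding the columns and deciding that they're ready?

I'd run four carbon and four sand columns, seeded from a working biofilter, and later inhibit two of each. Fresh carbon will probably adsorb both drugs almost completely for months, so sand will give your clearest biodegradation signal. Use exhausted carbon from the works if you can get it.

1. Sieve both media to about 0.5 to 1 mm, wash out fines and soak the carbon overnight.
2. Wet-pack 5 cm beds over steel mesh, use PTFE lines, and wrap everything in foil.
3. Recirculate unchlorinated biofilter backwash water, or settled raw river water, for three days.
4. Feed aerated water upwards at 0.7 mL/min per column, giving 35 minutes' empty bed contact time and using 56 L weekly. Refrigerate stocks, but run at room temperature.
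5. Your water is lean, so add acetate at 0.5 mg C/L, with 0.1 mg N/L and 0.02 mg P/L. Make feed daily, and withdraw the acetate at week six.
6. Call them ready when media ATP and oxygen uptake are steady over three samplings, probably around week eight. DOC removal on carbon mostly reflects adsorption.
7. Start the controls on about 0.5 g/L sodium azide (toxic, so collect the waste and never acidify it), and confirm that respiration falls.

If you need biomass on the carbon sooner, adsorb 24 mg sucrose per dry gram before packing. It can boost growth within about a week, provided the flowing feed brings enough nitrogen and phosphorus, so check ATP against untreated carbon. The advantage fades by about two months, so on your schedule I'd skip it.

Spike from aqueous stocks, because methanol would feed the biofilm. Ibuprofen degradation may take a few weeks to develop, while carbamazepine should barely degrade. Finally, extract the media to close the mass balance.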